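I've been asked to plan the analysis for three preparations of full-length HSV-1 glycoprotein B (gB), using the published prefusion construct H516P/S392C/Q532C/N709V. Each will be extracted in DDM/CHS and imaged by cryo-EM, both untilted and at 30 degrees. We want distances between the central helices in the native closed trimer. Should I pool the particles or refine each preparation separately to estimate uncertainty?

Most people would worry about preferred orientation, but the tilted collection already addresses that. What catches me is that we're measuring a part that was altered to forbid one behaviour. When two behaviours rely on the same part, disabling one often disables both. HIV integrase mutations chosen to stop RNA binding also stop binding to the host protein INI1, because the partners need the same residues.

Here the proline opposes the straight central helix of postfusion gB. Closed gB needs that helix straight too, which is probably why H516P traps an open, primed intermediate. This four-mutation construct is itself primed, whatever its label. Three preparations could agree beautifully on splayed helices, and I'd overestimate the native spacing.

So I'll request wild-type residues 31–904, which are about 80% closed after DDM/CHS extraction at pH 8. I'll subclassify each preparation, select straight helices and a sealed apex, and refine separately for uncertainty before pooling. If we need a uniform sample, I'll use S392C/A527C with no proline, making sure the partner cysteine is 527 and not 532.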